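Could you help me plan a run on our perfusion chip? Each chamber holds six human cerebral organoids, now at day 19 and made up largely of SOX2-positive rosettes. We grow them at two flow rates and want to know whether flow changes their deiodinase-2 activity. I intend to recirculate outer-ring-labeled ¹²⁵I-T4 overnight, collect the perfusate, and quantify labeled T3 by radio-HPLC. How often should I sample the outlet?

Those rosettes indicate precursors, whose T3 may never reach the perfusate despite active enzyme. Retention is an untested explanation, and deiodinase-3 could also destroy it. Recover the organoids and sonicate them cold. Pilot 50–100 µg protein with tracer, 1–2 nM T4, 20 mM dithiothreitol, and 10 nM unlabeled T3 to compete for deiodinase-3. After 1–3 hours at 37°C, extract the entire reaction with methanol for radio-HPLC. Compare blank-subtracted T3 formation per milligram per hour between flow rates, and interpret it as enzyme capacity.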